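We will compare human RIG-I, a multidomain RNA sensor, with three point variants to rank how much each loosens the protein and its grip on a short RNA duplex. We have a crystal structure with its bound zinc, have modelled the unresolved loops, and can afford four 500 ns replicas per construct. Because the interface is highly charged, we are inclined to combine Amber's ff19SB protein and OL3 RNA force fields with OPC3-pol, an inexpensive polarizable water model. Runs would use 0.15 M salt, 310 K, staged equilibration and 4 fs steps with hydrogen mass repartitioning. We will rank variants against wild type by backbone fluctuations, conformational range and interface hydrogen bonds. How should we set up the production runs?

Repartitioning hydrogen mass slows the fastest motions and alters kinetics somewhat, but equilibrium distributions do not depend on mass. Our fluctuations and hydrogen bond occupancies are equilibrium quantities, so 4 fs steps with the appropriate constraints should be acceptable. Salt screens the attraction between protein and RNA, but 0.15 M gives a physiological screening length of about 0.8 nm, which is what we want.

The zinc holds together the C-terminal domain that caps the RNA end. A simple nonbonded ion can lose its coordination geometry, loosening that domain regardless of the variant. Its four cysteines therefore need to be treated as bound thiolates, which is easily arranged.

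The water has wider consequences. Besides responding to the charged interface, it competes for every hydrogen bond and salt bridge and sets the strength of hydrophobic packing. The usual partner for ff19SB is OPC, and neither ff19SB nor OL3 was tuned for OPC3-pol. Their fixed charges already include polarization in an average way. If water can increase its dipole beside a phosphate or lysine while those groups cannot polarize each other, hydration may gain an advantage over direct contact. RIG-I depends on many such contacts between its domains and with RNA, so small imbalances could add up to an artificially loosened complex.

That would appear as larger fluctuations, a wider conformational range and fewer interface hydrogen bonds, which are all three of our readouts. Comparing with wild type need not cancel it, since a mutation cannot break a contact that the solvent has already opened. Four replicas would share the same bias.

We should run production with ff19SB, OL3 and ordinary OPC water with matching ion parameters, keeping the other settings. As precautions, we should use a bonded zinc site and confirm that wild type retains its crystallographic domain and RNA contacts before launching the variants. We cannot be sure OPC3-pol would distort this complex, but we are fairly confident the risk outweighs its benefit.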